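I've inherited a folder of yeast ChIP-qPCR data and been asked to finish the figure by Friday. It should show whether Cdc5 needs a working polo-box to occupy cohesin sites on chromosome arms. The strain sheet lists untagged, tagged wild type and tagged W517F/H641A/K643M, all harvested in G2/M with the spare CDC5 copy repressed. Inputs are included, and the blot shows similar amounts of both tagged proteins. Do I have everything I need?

Seeing H641A/K643M makes me pause, because those phosphate-pincer substitutions alone leave half or more of the signal at cohesin and understate the need for docking. But this strain also carries W517F. The peptide-binding cleft is already altered, and this combination nearly abolishes recruitment, so I need no extra strain.

I'll convert the readings to ChIP/input and plot (mutant − untagged)/(wild type − untagged) for each site, with the blot alongside. I can read values near zero in the usual way, as showing that occupancy requires an intact polo-box.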